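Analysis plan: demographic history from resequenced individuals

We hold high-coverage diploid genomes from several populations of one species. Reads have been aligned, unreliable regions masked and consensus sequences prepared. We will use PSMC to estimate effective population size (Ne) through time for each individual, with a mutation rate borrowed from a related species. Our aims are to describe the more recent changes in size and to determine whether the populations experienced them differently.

PSMC curves arise from the ages of common ancestors inferred along a genome and grouped into time intervals. Few of those ancestors are recent, and one young interval can receive a greatly inflated Ne. Splitting the first interval removes this artifact in some individuals and produces it in others, so we will not impose one pattern throughout.

1. We will analyze every genome under `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with all other settings equal. The unsplit run is mandatory, since the split runs could agree on an error that splitting caused.

2. We will overlay each genome's curves and flag any lone recent interval far above its neighbors. If it vanishes under any pattern, we will regard it as a probable artifact.

3. Each genome will be assigned the pattern that minimizes these spikes, which is the decisive step. Our guide will be an interval's Ne divided by its higher neighbor's Ne, for which no validated threshold exists. Genomes that are clean throughout will stay unsplit. Neither broad rises nor our expectations will influence selection.

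4. We will verify that older history matches across patterns and that chosen curves are similar within populations, then bootstrap each genome under its assigned pattern. Isolated spikes persisting in all three runs will be reported as unresolved. Only surviving features spanning several intervals will be considered as growth, structure or admixture.

5. We will publish the chosen curves, the rule and the assignments, with the other runs in a supplement. Recent differences between individuals must also hold under a shared pattern.

6. Because the smoothest curve need not be true, we will compare the younger history with SMC++ estimates. We will not interpret PSMC within about the last thousand generations.

Dates scale as generation time divided by the per-generation mutation rate, so a borrowed rate that is double the true one would halve them all. Adjusting either value only rescales the axes and cannot remove a spike.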